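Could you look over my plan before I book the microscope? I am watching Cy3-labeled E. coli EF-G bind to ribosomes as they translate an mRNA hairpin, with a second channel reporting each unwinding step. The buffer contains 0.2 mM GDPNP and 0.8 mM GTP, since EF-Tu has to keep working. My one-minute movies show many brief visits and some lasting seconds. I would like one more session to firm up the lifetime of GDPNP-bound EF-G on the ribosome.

A lifetime from that buffer alone would present a property of your mixture as a constant of EF-G. The factor appears to escape by swapping GDPNP for GTP while still on the ribosome. Capturing another GDPNP renews the stall, so richer mixtures can lengthen it severalfold.

Spend the session on 1:9, 1:2 and 3:1 GDPNP:GTP, all at 1 mM total, plus GTP alone. Record for several minutes, and dim the laser until the bleaching lifetime is about ten times your longest expected slow lifetime.

Time productive visits from unwinding to departure, treating those cut off by the movie's end as censored. Fit two exponentials by maximum likelihood, giving each mixture its own slow lifetime and slow fraction.

If only the fraction climbs, the data fit EF-G leaving with GDPNP still bound, and one lifetime will do. If the lifetime climbs too, exchange is supported, and you should quote each value with its ratio. That evidence is indirect, so check long events for dark gaps that could mean one EF-G replaced another.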